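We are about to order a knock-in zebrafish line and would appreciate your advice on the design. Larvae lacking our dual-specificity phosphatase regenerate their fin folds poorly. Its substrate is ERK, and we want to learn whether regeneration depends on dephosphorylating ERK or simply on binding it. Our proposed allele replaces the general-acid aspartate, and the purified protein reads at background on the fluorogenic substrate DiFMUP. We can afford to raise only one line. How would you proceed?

Test the mutant on phosphorylated ERK protein before ordering the fish. DiFMUP cannot reproduce ERK's docking contacts and may overstate the defect. If the allele retains activity on ERK, normal regeneration could wrongly persuade you that binding is sufficient. Evidence for such mismatches is sparse, but checking your enzyme is cheap compared with raising a line.

Purify catalytic cysteine and arginine mutants too. Incubate each candidate with phospho-ERK, starting with 5 µg of each protein in 50 µl for two hours in a buffer optimized for wild type. Include wild-type, enzyme-free, and vanadate controls.

Blot for phosphorylated and total ERK, and normalize their ratio to the enzyme-free reaction. Choose an allele that stays near one on extended incubation, folds properly, and still binds ERK. Bear in mind that cysteine mutants can trap their substrate.

In the larvae, measure phosphatase abundance and ERK phosphorylation alongside regrowth, using wild-type and null fish for comparison. Failed regeneration would point to a need for catalysis. Normal regeneration despite hyperphosphorylated ERK would support a noncatalytic role.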